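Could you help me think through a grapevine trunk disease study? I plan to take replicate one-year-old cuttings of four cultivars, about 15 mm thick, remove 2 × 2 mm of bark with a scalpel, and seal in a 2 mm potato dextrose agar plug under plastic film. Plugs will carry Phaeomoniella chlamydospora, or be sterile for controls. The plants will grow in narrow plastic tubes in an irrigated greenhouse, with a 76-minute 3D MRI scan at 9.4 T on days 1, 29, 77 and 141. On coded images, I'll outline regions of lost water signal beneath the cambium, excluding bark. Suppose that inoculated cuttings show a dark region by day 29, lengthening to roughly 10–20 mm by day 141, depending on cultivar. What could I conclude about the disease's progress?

I first ask what makes wood go dark. MRI sees mobile water, so air-filled vessels, dried tissue, gum deposits and necrosis can all look alike, while the hyphae themselves are invisible.

The scalpel does more than open a door for the fungus. It injures the cambium and can nick vessels under tension, letting in air, and grapevine responds with local drying and vessel plugging. That could plausibly extend for millimetres and vary with cultivar, which matters against a 10–20 mm lesion. Your sterile plugs reproduce this injury, however, and the day 1 scan captures its immediate effect. Wounding would explain the result only if control regions lengthened about as much.

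Next I consider the supposedly inert items. The agar supplies water and sugar, and the film holds moisture, encouraging callus and perhaps resident microbes. Wet agar or callus could brighten the wound margin, but a 2 mm plug is unlikely to conceal or create a centimetre of dark wood. Narrow tubes and time in the scanner could add water stress, but the plants are irrigated, the four scans are brief, and controls share the handling. I would not expect these to drive the result.

That leaves the gap between damage and colonisation. This fungus travels in xylem and can occupy wood that is still wet, while embolism can extend beyond the hyphae. The dark boundary therefore need not be the fungal front.

Provided the regions outgrow those in each cultivar's controls, I would conclude that infection causes local loss of wood water signal within a month, and that this damage extends slowly through day 141. Cultivar differences in that excess describe differences in lesion development under your conditions. Before calling it necrosis, fungal spread or resistance, I would section the stems after the last scan and use isolation or qPCR within and beyond the dark margins.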